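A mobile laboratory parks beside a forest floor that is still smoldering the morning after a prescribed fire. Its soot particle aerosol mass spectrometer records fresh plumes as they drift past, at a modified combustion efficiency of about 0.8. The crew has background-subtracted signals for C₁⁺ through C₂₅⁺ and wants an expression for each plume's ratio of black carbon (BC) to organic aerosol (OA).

Write each nitrate-equivalent cluster signal as Sₙ = Bₙ + Aₙ, where B comes from soot and A probably from laser-charred organics. Because A vanishes without the laser, laser-off subtraction cannot remove it.

Soot falls mainly at n ≤ 4. The artifact falls mainly at n ≥ 5, peaks at 5, and can approach 90% of the total. Truncating therefore gives

BC ≈ (S₁ + S₂ + S₃ + S₄)/(RIE × CE).

Here RIE is the four-ion relative ionization efficiency, CE is collection efficiency, and S₁ is scaled from S₃ using the calibrant. Divide by simultaneous laser-on OA. Validation is sparse, so check against thermal-optical filters.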